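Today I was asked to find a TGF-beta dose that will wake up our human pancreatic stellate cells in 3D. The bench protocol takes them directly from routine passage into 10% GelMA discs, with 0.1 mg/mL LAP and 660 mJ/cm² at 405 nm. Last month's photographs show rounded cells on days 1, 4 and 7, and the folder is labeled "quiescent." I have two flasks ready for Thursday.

Nothing in that folder tells me the cells are alive, and TGF-beta cannot activate dead ones. The cure sounds gentle, yet LAP and light together can kill stellate cells at this dose, most likely through the radicals that set the gel. Survival therefore comes first.

I will dissolve N-acetylcysteine at 163 mg/mL in water, bringing it to pH 7 with sodium hydroxide. On Thursday, one flask gets this 1 M stock at 1:200 in medium, making 5 mM, for its last two hours at 37 °C. I will resist going higher, because more can protect less. The other flask is my control. Both get three PBS rinses, as leftover scavenger could interfere with crosslinking, before prompt embedding at a million cells per milliliter.

On day 7 I will stain some discs for viability and digest others in 3 mg/mL collagenase for 30 minutes for annexin V/propidium iodide cytometry. I still expect some losses. If the pretreated cells have joined into branching networks, we may not need TGF-beta for spreading at all.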